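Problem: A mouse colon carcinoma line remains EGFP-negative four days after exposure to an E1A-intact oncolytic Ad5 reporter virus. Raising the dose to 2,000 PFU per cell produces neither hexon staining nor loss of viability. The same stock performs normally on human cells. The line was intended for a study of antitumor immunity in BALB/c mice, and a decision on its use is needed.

Action: Base the decision on E1A. Infection can halt after early transcription, leaving all three assays negative in cells that still upregulate MHC I and CD80 and respond as tumors. Immunoblot at 24 and 48 hours across 0, 10, 100 and 1,000 PFU per cell. Retain the line if E1A rises above an immediately washed sample. Discard it only if the highest dose yields none while permissive human cells test positive. Immune responses are not established for most pairings, so verify the markers on all live cells and confirm efficacy in mice.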